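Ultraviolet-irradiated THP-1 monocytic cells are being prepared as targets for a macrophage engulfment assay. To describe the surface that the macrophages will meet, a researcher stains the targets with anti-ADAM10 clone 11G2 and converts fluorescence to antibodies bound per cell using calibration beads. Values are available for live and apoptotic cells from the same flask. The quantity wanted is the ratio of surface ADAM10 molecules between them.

Start with how fluorescence arises. A cell carries N surface molecules, of which a fraction f can bind antibody. With brightness k and background B, its signal is S = kfN + B. Writing a for apoptotic and l for live gives

R = (Sa − Ba) / (Sl − Bl) = (fa / fl) × (Na / Nl).

Beads determine k, and background controls estimate B, but neither determines f. Thus R measures abundance only when accessibility is equal.

For 11G2, that assumption is unsafe. Its staining can almost disappear from apoptotic T cells while ADAM10-dependent shedding climbs. Exposed phosphatidylserine probably lowers f by drawing the disintegrin domain toward the membrane. This is an inference, and both f and N must be treated as unknown in THP-1 cells.

Two unknowns require a second measurement, and denaturation removes the dependence on conformation. Sort intact annexin V-positive and annexin V-negative cells, confirming caspase status in aliquots. React equal numbers with membrane-impermeant biotin on ice, quench, lyse and collect on streptavidin. Immunoblot mature ADAM10 under denaturing conditions, alongside no-biotin and cytosolic-protein controls. The band ratio, Q, estimates Na / Nl.

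It follows that R / Q estimates fa / fl. A value far below one supports masking, while similarly reduced R and Q support real loss.

Another extracellular antibody or tag has its own f, so validate it against biotinylation and knockout cells. Apply it and 11G2 in parallel to cold, unfixed cells with fixable viability dye and annexin V in calcium-containing buffer, keeping one annexin-free interference control. Fix, permeabilize, stain active caspase-3 and calculate each R from dye-excluding cells.

Finally, examine what could lower N. Staining preserved by 10 µM marimastat, maintained from 40 minutes before irradiation, suggests cleavage. Imaging prelabeled ADAM10 tests internalization. CD43 release with and without GI254023X tests activity, which cannot substitute for N.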